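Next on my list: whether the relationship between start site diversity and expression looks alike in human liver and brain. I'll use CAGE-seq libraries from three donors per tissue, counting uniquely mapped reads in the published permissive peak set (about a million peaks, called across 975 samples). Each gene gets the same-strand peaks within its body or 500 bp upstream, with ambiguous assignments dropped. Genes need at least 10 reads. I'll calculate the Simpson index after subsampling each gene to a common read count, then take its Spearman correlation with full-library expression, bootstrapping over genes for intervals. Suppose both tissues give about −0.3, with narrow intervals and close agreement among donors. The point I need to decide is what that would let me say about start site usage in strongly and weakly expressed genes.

The Simpson diversity index is the chance that two reads from a gene come from different peaks. It is governed by the peaks holding substantial shares of the reads, so empty peaks add nothing and rare ones add little. Subsampling gives strong and weak genes the same opportunity to reveal alternative sites.

The permissive set will include some false start sites, and I should consider whether they could generate the correlation. They would have to capture an appreciably larger share of reads in weak genes. Artefacts derived from a gene's own RNA, such as recapped fragments, scale roughly with its expression and so give little trend. Expression-independent background would affect weak genes more, but narrow peaks cover only around one percent of the genome, as a rough estimate, so few scattered reads land in any gene's peaks. An occasional stray read matters near the 10-read floor, but is unlikely to produce −0.3 across the expression range. Highly expressed genes also offer more opportunity for marginal peaks to be called, which pushes the other way.

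I can therefore say that strongly expressed genes tend to concentrate initiation in fewer dominant start sites, while weakly expressed genes spread it more evenly. The association is modest, consistent among donors and similar in liver and brain. It describes usage, leaving open whether the minor sites are functional.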